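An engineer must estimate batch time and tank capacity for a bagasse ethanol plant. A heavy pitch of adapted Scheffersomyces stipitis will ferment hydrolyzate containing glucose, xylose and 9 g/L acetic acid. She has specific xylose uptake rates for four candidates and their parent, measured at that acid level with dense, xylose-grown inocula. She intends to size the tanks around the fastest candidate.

1. What would sizing from these rates get wrong? It could select the wrong strain and undersize the tanks, because the rates omit the delay in starting on xylose after glucose.

2. What should she measure? She should compare glucose-grown and xylose-grown inocula of every strain, harvested before sugar runs out, counting uptake from pitching. Rank reversal is sparsely documented, so she must check for it.

3. Which result should guide the design? If rankings differ, she should choose the glucose-grown leader, then size the tanks from its batch time in real hydrolyzate.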